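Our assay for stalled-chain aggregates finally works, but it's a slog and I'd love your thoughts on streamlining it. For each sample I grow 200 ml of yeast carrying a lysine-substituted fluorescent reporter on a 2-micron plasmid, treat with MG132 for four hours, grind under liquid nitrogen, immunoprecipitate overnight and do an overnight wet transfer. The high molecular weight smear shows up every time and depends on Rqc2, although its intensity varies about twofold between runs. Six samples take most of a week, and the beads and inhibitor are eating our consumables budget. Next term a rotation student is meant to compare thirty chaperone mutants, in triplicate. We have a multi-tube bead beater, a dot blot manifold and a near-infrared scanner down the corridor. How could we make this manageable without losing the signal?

I'd change the reporter first. Lysine-free GFP accumulates poorly, possibly through misfolding, which may be why you need MG132 and immunoprecipitation. A lysine-free HA-tagged Protein A ZZ domain stays abundant and, stalled by a hammerhead ribozyme, gives aggregates in plain extracts with Ltn1 intact. Keep that pairing, since the stall trigger may matter too, and check that stop-codon controls with and without lysines accumulate similarly.

- Try a centromeric or integrated reporter to reduce copy number variation, and harvest 10 ml at an OD600 of about 0.8.
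- Bead-beat cold with protease inhibitors and clear at only 500 g, so aggregates stay suspended.
- Add SDS to 2%, filter three dilutions through 0.2 µm cellulose acetate on the manifold, and wash with 0.1% SDS.
- Spot matching lysate on nitrocellulose for total reporter, then probe both membranes and scan for the trapped-to-total ratio.

First compare this with your current method and a crude-lysate blot on a few samples, requiring a linear signal in untreated cells that disappears in rqc2Δ and no-stall controls. Then run each replicate of all thirty as one batch, with a pooled reference lysate on every membrane, and confirm hits on gels.

If the filter retains too little, blot crude lysate directly, including the stacking gel. The fallback is an ordinary fluorescent stalling reporter in ltn1Δ cells, though thirty extra deletions take a few weeks and some double mutants may be sick. Either route avoids MG132, which itself induces chaperones and could blur your comparison.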